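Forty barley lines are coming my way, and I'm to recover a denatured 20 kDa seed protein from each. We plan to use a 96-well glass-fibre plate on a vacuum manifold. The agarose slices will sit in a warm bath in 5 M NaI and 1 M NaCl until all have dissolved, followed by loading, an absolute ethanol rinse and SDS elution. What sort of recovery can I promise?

Every sample will spend time hot before it meets the filter, and I shouldn't assume that it comes through unchanged. If a pretreatment joins molecules into larger masses, a surface may hold them so well that the usual eluent can't shift them. Good retention then goes with bad yield.

Something like this is suspected with silica columns, where protein melted out of agarose in iodide is retained but poorly released, perhaps through oxidation. Glass fibre offers a similar surface, so I suspect low recoveries here too, though I can't put a number on them. Lines with plenty of the protein might be scored as poor producers.

I'll promise nothing until I've tried the column remedy on the plate. That means about 1% fresh β-mercaptoethanol in each tube before it enters the bath, because adding reductant just to the eluent comes too late. Each tube will come out as soon as its slice disappears. I'll keep the salts and set the pH just under 5, which modestly helps proteins this small. First, a few wells will get a known load, with or without the thiol, and I'll run matched shares of every fraction on a gel, desalting the filtrate. If release is the trouble, early thiol should strengthen the eluate while leaving the filtrate much the same.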